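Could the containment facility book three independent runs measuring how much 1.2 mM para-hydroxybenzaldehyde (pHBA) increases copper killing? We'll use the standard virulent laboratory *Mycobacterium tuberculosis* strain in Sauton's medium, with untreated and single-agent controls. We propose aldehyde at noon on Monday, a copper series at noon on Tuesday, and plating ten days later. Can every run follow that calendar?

We check fixed protocols because they can hide an agent that needs different conditions, as when a protein vaccine fails in mouse muscle but works in the abdominal cavity. Pretreatment does this to methylglyoxal, which protects when given before copper although it sensitizes when given with it.

That requires a mismatch between compound and calendar, and you have none. Although pHBA appears protective when added simultaneously, a 24-hour lead is exactly how it sensitizes this strain in this medium. We'll book all three runs as proposed, with pHBA on Monday, copper on Tuesday, and plating on Friday of the following week.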